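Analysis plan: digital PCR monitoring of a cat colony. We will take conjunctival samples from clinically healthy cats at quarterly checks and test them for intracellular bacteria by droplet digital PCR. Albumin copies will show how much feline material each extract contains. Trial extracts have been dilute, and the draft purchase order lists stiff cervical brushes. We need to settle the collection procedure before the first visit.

The usual response to dilute extracts is to scrape with something stiffer, but stiffness mainly helps detach cells. A device must also reach the mucosa, hold the cells and give them up during extraction. On healthy feline conjunctiva, expect roughly five times more host DNA from a small, soft flocked swab than from a cervical brush. Digital PCR can only count what reaches the tube, so we will provisionally order swabs.

Evidence covers few devices and extraction methods, so we will check the choice at baseline:

1. Use both devices on each cat, randomising which eye gets which.
2. Exclude infected cats and those with inflamed eyes, since inflammatory cells add host DNA.
3. Use our intended storage and extraction, with equal elution volumes, and measure albumin in duplicate.
4. Calculate log2(swab copies/brush copies) for each cat, check normality and test the mean against zero with a t-test.
5. Report 2 raised to that mean as the yield ratio, with its confidence interval.

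This measures host DNA recovery. Any claim about bacterial detection will require infected cats.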